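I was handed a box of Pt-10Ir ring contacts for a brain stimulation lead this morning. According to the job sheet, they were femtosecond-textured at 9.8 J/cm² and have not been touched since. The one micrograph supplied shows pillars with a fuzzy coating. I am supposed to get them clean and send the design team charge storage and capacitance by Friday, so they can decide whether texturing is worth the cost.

Normally I would sonicate for a minute in ethanol, but that can knock 5–10 µm chunks off pillars like these. Both numbers would come out low, and I would see nothing wrong in the final pictures. Skipping cleaning would flatter them, because that fuzz stores charge until it falls off.

I'll borrow the CO₂-snow jet, which should leave them about as stable with more performance intact. Even that chips off up to 2–4 µm, so I mustn't write "debris only."

First I need pictures of sites I can find again, at 1,000×, 5,000× and 20,000×. Then I'll secure the rings, spray at 30° to the stage and revisit those sites, settling on the lightest treatment that clears the fuzz.

Three rings per setting and three uncleaned ones get 45 cycles in phosphate-buffered saline, at 50 mV/s from −0.6 to 0.8 V versus Ag/AgCl. Where the images change much less than the controls', I'll report one cycle's ∫|I|dt and Randles capacitance, both per geometric area. The evidence is slim, so I'll sonicate three spares to see the cost here.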